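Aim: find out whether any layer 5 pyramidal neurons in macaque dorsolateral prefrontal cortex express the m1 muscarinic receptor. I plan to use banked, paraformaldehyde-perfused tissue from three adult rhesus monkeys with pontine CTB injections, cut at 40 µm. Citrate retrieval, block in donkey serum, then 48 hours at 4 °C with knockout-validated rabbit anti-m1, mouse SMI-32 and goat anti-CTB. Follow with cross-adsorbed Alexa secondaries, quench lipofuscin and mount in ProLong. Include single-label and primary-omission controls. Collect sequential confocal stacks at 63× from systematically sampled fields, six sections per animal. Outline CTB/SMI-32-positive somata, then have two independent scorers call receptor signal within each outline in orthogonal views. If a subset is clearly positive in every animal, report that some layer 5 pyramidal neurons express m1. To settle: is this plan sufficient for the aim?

The claim is only that some of these neurons express m1, so we should mainly look for anything that could make a negative cell appear positive. Long storage and fixation may mask epitopes, and antibodies may not reach the middle of a 40 µm section. Both would hide positive cells, which would matter for a percentage but would not undermine clear examples.

Adult macaque pyramidal cells contain lipofuscin, whose broad fluorescence can resemble receptor puncta. We are quenching it, although the quencher itself can dim Alexa dyes and, if it is Sudan Black, add far-red background. Identically processed primary-omission sections would reveal both that background and any surviving granules. Citrate retrieval could expose unrelated epitopes, but it is a routine treatment, and with a knockout-validated antibody we have no particular reason to expect convincing false staining.

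Next we can consider the tracer. CTB binds GM1 and accumulates in vesicles, so bright granules might bleed into the receptor channel. Sequential acquisition and single-label controls address that. CTB also lacks the toxin's catalytic subunit, making it unlikely to switch on an otherwise silent receptor gene. Donkey serum suits all three primaries, and cross-adsorption limits recognition of the wrong species.

Could we assign real signal to the wrong cell? Receptor-bearing processes press against somata, but these cell bodies are many times thicker than an optical section of roughly one micrometre. Orthogonal views should therefore separate cytoplasmic staining from surrounding neuropil. SMI-32 alone would also label layer 3 cells, but cortical projections to the pons arise from layer 5 pyramidal neurons, so CTB secures the identity. Sampling only that population is acceptable when we need only some examples.

I am fairly confident that the plan is sufficient, and I would go ahead as written. Clear intracellular signal in identified cells from all three animals would support the proposed statement, with little risk that the preparation created the result.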